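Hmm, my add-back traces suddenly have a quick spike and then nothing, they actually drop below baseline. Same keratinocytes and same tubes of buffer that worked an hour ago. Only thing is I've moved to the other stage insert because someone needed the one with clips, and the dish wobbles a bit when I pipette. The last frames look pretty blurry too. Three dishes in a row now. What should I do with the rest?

Pause before using any more, because the dish is almost certainly moving when you pipette. The jolt gives you the spike, then the cells leave focus or slide out of their ROIs and the signal falls below baseline.

Get the clipped insert back if you can. Otherwise, seat this one flat and secure the dish with tape or putty at the rim. Add gently against the inner wall without touching it with the tip, and use focus lock if you have it. Keep the remaining dishes in medium in the incubator meanwhile, and return any waiting in low calcium to medium, noting which they were.

Refocus on the last dish to check. If the cells are still attached and come back sharp, it was movement. If they've peeled off or rounded up, pipette more slowly and check how long they sat in low calcium. Then practice a mock addition on a spent dish, and once the image stays sharp and the trace flat, run one fresh control. If that stays in focus but still fails, try fresh buffer and check the cells with ionomycin.

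Exclude those three recordings as focus failures, since realigning the images won't recover them. If you can't steady the dish, wait for the clips.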